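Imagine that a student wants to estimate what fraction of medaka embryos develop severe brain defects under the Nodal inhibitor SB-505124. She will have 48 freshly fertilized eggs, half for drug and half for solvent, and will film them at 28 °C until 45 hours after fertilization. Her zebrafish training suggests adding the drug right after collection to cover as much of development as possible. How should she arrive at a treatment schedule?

Hold the drug back until the blastula stage, stage 11, and then add it to 7.5 µM. The reason follows from how the estimate is formed.

If N embryos are treated and a fraction s survive to late segmentation, only N × s can be scored. With D affected survivors, the estimate is D/(N × s). As s falls, the estimate grows noisier and may represent the clutch less well. At zero it does not exist.

Dosing immediately assumes that earlier coverage leaves s alone. Yet medaka can disintegrate when Nodal inhibitor is given before blastula. The evidence is meager and drawn from one strain, and with the cause unknown, no safe early dose can be calculated. It would have to be found by comparing siblings started early and late, each against matched solvent.

A stage 11 start yields scorable embryos with severe nervous system defects, at the price of missing any earlier signaling. Her question does not depend on that period, so she should treat from blastula and report the fraction for that exposure.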